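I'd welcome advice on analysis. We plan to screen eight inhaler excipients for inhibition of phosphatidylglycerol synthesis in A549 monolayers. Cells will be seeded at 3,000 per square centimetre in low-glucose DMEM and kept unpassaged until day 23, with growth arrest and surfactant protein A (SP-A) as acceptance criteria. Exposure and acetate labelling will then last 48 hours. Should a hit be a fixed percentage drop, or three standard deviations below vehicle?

Either threshold assumes that your controls perform the function, yet your acceptance criteria test something else. When a job has several requirements, confirming one lets through samples that fail another. Microbiologists meet this when bacteria clear milk agar with one enzyme and are judged self-sufficient, although they lack a second enzyme needed to grow on it.

SP-A is your cleared agar. It can approve cultures that have almost no synthesis to inhibit, so a harmful excipient would look much like vehicle and be passed as harmless.

Expect that problem on your schedule. In unpassaged A549 cultures, phosphatidylglycerol synthesis falls progressively and is barely detectable by day 25. The arrest and returning SP-A coincide with metabolic decline and cell death, so they shouldn't set the date. Overall lipid secretion per unit protein peaks near day 7, but for your lipid I would go earlier. Add the excipients on day 2, in serum-free medium with 0.5 µCi/mL carbon-14 acetate, and harvest on day 4 for thin-layer chromatography. Accept batches whose vehicle controls are viable and give phosphatidylglycerol counts well above background, then choose a percentage drop that exceeds those controls' scatter.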